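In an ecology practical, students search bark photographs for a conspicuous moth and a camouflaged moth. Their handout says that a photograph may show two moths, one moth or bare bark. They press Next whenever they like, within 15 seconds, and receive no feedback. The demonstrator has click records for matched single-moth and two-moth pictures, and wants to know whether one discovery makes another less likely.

Question 1. When do instructions exaggerate this effect?

They do so when searchers without feedback are promised a target. Persisting until the first find lifts single-target accuracy while leaving dual-target accuracy about the same.

Question 2. Does that apply to this class?

It does not. The handout allows for bare bark, and students can move on without finding anything.

Question 3. How should the demonstrator proceed?

The ordinary calculation stands. For each student, multiply the two lone-moth hit rates and subtract the proportion of two-moth pictures fully solved. A positive value means pairs were found less often than independence predicts.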